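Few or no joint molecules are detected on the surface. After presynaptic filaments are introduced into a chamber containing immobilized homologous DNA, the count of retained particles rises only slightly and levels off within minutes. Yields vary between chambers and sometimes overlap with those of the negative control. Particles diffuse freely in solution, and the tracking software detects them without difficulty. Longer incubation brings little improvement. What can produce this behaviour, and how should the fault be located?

The likeliest explanation is that the filaments lose activity soon after entering the chamber, leaving mostly nonspecific sticking. An early plateau fits this, although unstable joints or scarce or unreactive targets can look similar.

First split one filament preparation between the chamber and a tube containing the same target DNA, and analyse the tube reaction on a gel. Failure in both points to the filaments or substrate, while success in the tube points to the surface, the particles or the target's ends. Then work through these causes:

1. The filaments may be disassembling through ATP depletion, ADP accumulation or dilution of free RecA. A second burst of capture on adding fresh filaments supports this. Keep about 1 µM RecA, 2 mM ATP, 10 mM magnesium acetate and an ATP regeneration system in the chamber, ideally at 37 °C. Substituting 1 mM ATPγS is a quick test of whether turnover is responsible.

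2. Joints may form and then dissolve, so the plateau reflects a balance of capture and loss. Record continuously and look for longer visits than in a heterologous control. ATPγS helps here too, but the lasting fix is homology that reaches the target's free end. The incoming strand must also be complementary to the anchored strand, or complete exchange releases the particle.

3. Accessible targets may be scarce, which would also explain the variation between chambers. Test with a version carrying a bead-binding label at its free end. If few tethers form, replace the anchoring reagents, titrate the DNA over a hundredfold range and add a spacer of about 1 kb.

4. The target may be hard to invade if it is a blunt duplex of a few hundred base pairs. Without applied force, these can give almost no RecA capture near pH 7.5 despite reacting in a tube. Try a gel-purified version whose anchored strand has 35 to 40 unpaired nucleotides at each end, complementary to the incoming strand, with a no-RecA control for annealing. If blunt ends are essential, try pH 6.5.

5. The particles may carry little usable ssDNA, since free diffusion says nothing about loading. Check for capture on a complementary surface oligo without RecA, and wash away unbound ssDNA, which competes for targets.

Score only particles showing tethered motion, with a heterologous control on the same coverslip. If capture remains poor, form joints in solution and then immobilise them, which separates pairing from surface encounter.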